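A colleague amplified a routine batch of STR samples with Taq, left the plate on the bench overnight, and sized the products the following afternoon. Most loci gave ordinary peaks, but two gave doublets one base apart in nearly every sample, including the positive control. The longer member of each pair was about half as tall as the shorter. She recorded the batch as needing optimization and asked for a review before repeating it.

Most people would first add Taq or extend the final hold, assuming that the doublets reflect incomplete A-tailing. That helps only if the extra peak lies below the true allele, so she should check the control's known size. If the shorter peak is correct, Taq probably added a second untemplated base overnight, and both remedies would drive that further. The doublet might even disappear because everything had become one base too long.

The change that matters most is to stop the enzyme when cycling finishes. She should reamplify, size one aliquot immediately, and promptly freeze the remainder at −20°C. Three volumes of formamide or EDTA at about 3 mM would serve too. Moving the plate to a refrigerator is inadequate, since addition can continue at 4°C.

Some master mixes show no such drift, so she should also leave one untreated aliquot out overnight. With N as the fresh allele size and H as peak height, she can calculate H(N+1)/[H(N) + H(N+1)] for each locus. An increase in the bench aliquot alone would support this diagnosis. The original plate should not be used for calls.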